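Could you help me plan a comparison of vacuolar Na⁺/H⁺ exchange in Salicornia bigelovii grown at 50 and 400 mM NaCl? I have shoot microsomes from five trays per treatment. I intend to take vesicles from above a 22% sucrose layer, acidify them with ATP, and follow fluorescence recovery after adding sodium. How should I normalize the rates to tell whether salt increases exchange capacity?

Change the collection step first, because normalization cannot rescue rates from the wrong membranes. Limited evidence places this plant's tonoplast near 26–31% (w/w) sucrose (1.11–1.13 g/mL), so most would pass through 22%.

Run each treatment on a continuous 20–45% gradient (100,000 × g, about 14 hours, 4°C). Measure sucrose and tonoplast, plasma membrane and thylakoid markers across twelve fractions. Then harvest between steps enclosing both treatments' V-ATPase peaks. Pumping in these denser fractions is untested, so confirm bafilomycin-sensitive, ammonium-reversible quenching. Finally, compare initial exchange rates per milligram of protein at similar starting quench and purity.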